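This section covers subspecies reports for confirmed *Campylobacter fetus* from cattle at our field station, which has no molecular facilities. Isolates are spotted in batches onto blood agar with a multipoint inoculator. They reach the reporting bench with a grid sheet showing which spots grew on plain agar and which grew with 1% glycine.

1. Leave isolates positive at 1% unassigned, because subsp. *venerealis*, including biovar intermedius, can tolerate 1.1%.
2. Spot standardized suspensions in duplicate onto 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine to locate each limit. Count blood in the final volume, since small dilutions matter.
3. Include genotyped *fetus*, classical *venerealis* and intermedius, because evidence for the cutoff is thin. All must grow without glycine, and only *fetus* beyond 1.1%.
4. Require clear growth above 1.1% before reporting presumptive subsp. *fetus*, because lower concentrations can admit both subspecies.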